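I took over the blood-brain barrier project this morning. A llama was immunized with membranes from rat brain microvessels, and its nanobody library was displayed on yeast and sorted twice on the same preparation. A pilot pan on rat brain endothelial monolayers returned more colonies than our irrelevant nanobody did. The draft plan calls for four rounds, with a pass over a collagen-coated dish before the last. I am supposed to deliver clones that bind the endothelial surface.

Microvessel membranes can carry extracellular matrix, and cultured endothelium lays down matrix too. My pool could therefore hold more matrix binders than surface binders, and both would beat the irrelevant nanobody. Collagen lacks most matrix antigens, so one late pass would probably leave most of those clones behind.

I will restart from the sorted pool and subtract on the cells' own matrix in every round, beginning with the first. That means growing cells to 90% confluence, giving them 4–6 days with a tolerated dose of 500 kDa dextran sulfate, decellularizing without enzymes, and checking that matrix remains.

Working at 4°C in PBS with 1% BSA, I will rock induced yeast on blocked matrix for two hours, then move the unbound yeast and two washes onto blocked live cells for two more. After three washes, I will regrow only the cell-bound fraction.

Counts from both plates give me recovered over applied for each. I will stop when cell recovery is well above both matrix recovery and the control's recovery. The evidence behind this is thin, so each clone also gets tested on both substrates.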